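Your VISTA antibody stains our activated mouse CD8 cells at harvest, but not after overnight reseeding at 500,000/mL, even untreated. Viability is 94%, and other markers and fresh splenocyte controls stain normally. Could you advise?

My best bet is that the cells really have lost surface VISTA because you diluted them. Activated mouse CD8s can keep it for days in dense culture, but lose it within a day below roughly 3 million/mL. Your splenocyte controls argue against a failed antibody, although bright myeloid staining can hide a modest loss of sensitivity.

I'd consider these causes, in order:

1. The density is too low. Reseed at 3 million/mL or more, for example 600,000 cells in 200 µL per well of a 96-well plate, and stay dense during treatment. Watch viability and feed by partial medium exchange. The mechanism is unknown, and your threshold may differ.

2. Expression is falling with withdrawal of stimulation. If reseeding also removes anti-CD3/CD28, try maintaining that, or move your treatment earlier.

3. The harvest signal is partly artefactual. Residual myeloid cells, activation beads or a secondary recognising bound stimulating antibody can give staining that disappears after replating. Use Fc block and a direct conjugate, and gate on live CD8-positive, CD11b-negative singlets.

To separate these, stain one culture at harvest and leave some wells undisturbed. Reseed the rest at 0.5, 1, 2, 3 and 5 million/mL, each in fresh or its own spun, filtered medium, with matched IL-2 additions. Stain at about 4 and 24 hours using equal cell numbers, identical buffer and fixed cytometer settings. Include an FMO at each time, since autofluorescence changes with blast size, and compare background-subtracted median fluorescence.

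If spent medium preserves staining, suspect soluble factors. If only high density does, suspect contact or local oxygen depletion, and use the lowest density that keeps staining and viability through your assay. Loss in dense, undisturbed wells points to timing, whereas loss in every reseeded well alone points to handling or stimulus withdrawal.

If that is inconclusive, compare surface with permeabilised staining to look for internalisation, measure Vsir mRNA, and verify the harvest signal with a second clone or knockout cells. Meanwhile, adding treatments directly to the original wells may let you continue, provided untreated wells stay positive.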